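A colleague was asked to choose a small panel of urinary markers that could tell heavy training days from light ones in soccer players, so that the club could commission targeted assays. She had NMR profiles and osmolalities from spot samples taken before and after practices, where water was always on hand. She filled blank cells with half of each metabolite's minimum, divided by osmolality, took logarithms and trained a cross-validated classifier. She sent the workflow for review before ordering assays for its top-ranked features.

The order should wait, because this classifier may be recognizing how much the players drank. Each filled blank is a constant, and after division and logging it becomes a constant minus log osmolality. Noise floors and other signals that ignore dilution behave likewise. If heavy practice prompts more drinking, these become excellent predictors with no metabolic meaning. Cross-validation will not expose them, since held-out players drink that way too. Nor will switching to creatinine or probabilistic quotient normalization, which have the same weakness.

The main repair is to rebuild the input from the raw concentrations.

First, undo the filling and mark true nondetects as censored. Review assignments and fits in the most watery samples, then count values under the quantification limit before and after each type of practice. A few low measurements can stay, flagged. A compound that is largely unmeasurable after heavy practice cannot serve in this comparison, however good it looks beforehand.

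Second, plot every candidate against osmolality with both axes logarithmic. Division is justified by a slope near one, and is not justified by a narrow horizontal band. Look within each practice type and sampling time as well, so that a true marker rising while urine dilutes is not discarded. This screen follows from arithmetic and has not been benchmarked, so borderline slopes should be judged against their uncertainty and the assay's repeatability.

Third, remove the dilution-independent compounds, document the reasons, and study any interesting ones undivided. The two screens may cost a substantial part of the list.

Fourth, divide the remaining µmol/L values by mOsm/kg to get approximately µmol/mOsm, take logarithms and retrain, keeping feature selection inside the training folds.

Finally, compare each leading marker's pattern with 1/osmolality and reinspect close matches. Spot samples cannot show whether more was excreted. That would take complete timed collections, with concentration multiplied by volume over matching intervals.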